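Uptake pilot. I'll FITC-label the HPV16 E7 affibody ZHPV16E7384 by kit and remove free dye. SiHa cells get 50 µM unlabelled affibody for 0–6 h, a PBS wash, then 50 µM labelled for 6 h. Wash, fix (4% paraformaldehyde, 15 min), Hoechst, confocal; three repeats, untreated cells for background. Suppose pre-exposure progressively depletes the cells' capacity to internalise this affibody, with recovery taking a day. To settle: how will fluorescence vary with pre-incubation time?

The labelled affibody is itself a six-hour exposure, so it will deplete uptake capacity while you measure it, even in the group with no pre-incubation. To erase the trend, though, all groups would have to take up about the same amount regardless of their starting capacity. The zero-hour cells spend their most active period taking up labelled protein, whereas pretreated cells spend it on unlabelled protein. With recovery taking a day and affibody present almost throughout, neither the brief PBS wash nor the labelling period will reset that difference.

FITC also removes positive charges from the protein and can make it stickier, and at 50 µM some signal will come from surface binding and fluid-phase uptake. Untreated cells correct only for autofluorescence, so this will remain as a floor. It would have to dwarf the depletable uptake to hide the decline. Removing free dye, washing and measuring inside the cells on confocal sections make a shallower decline more likely than a flat line.

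Fluorescein is dimmed in acidic endosomes, but paraformaldehyde fixation largely collapses those pH gradients once the cells sit in neutral buffer. Fixation can also redistribute or lose some of a small protein, which matters more for fine localisation than for comparing identically treated groups. Hoechst is spectrally separable with sequential acquisition, and none of these processing effects should track pre-incubation time.

Under your assumption, intracellular FITC fluorescence will fall as pre-incubation lengthens, being brightest at 0 h and dimmest at 6 h, and probably levelling off above the untreated background. Each value reflects net accumulation over the six-hour labelling period, so the percentage drop won't be an exact measure of the capacity remaining at the moment of the wash.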